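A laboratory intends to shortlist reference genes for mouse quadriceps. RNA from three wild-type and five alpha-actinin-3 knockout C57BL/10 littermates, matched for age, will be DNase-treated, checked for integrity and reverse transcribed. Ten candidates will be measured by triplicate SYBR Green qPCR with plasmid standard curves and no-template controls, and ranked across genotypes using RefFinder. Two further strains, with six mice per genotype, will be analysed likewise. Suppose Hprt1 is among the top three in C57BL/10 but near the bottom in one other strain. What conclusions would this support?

Let's start with what we actually measure. SYBR Green reports double-stranded DNA, so each Cq reflects the transcript, the amount of cDNA loaded and any unwanted product. Could genomic DNA or primer dimers give a steady signal that merely looks like stable Hprt1? If so, we would see amplification even without its transcript. DNase treatment and no-template controls address those sources, and Hprt1 is normally expressed well above such background. With the same primers throughout, this is an unlikely explanation for a strain difference.

Next we ask whether three wild types against five knockouts could hide a genotype effect. The variance contributed by a group difference scales with the product of the group fractions. Here we have 3/8 times 5/8, or 0.234, against 0.25 for balanced groups. That is only about 6% less, and it applies to every candidate. It might swap near ties, but it would hardly lift a poor gene into the top three.

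Then we consider what RefFinder responds to. It combines rankings, so it tells us how Hprt1 compares with nine competitors in those animals. If all ten were nearly equally stable, we would still get a top and a bottom, and small differences could move a gene a long way. We should therefore read the underlying stability values and Cq spreads alongside the ranks. Those tell us how much the drop matters, and whether it reflects genotype or scatter between mice.

We can conclude that Hprt1 is a reasonable shortlist candidate for wild-type versus knockout quadriceps in C57BL/10, and that its good performance cannot be assumed in another background. We would favour better-ranked genes in the other strain and validate two or three references for each. The ranks alone do not show that losing alpha-actinin-3 regulates Hprt1, but they do support choosing references strain by strain.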